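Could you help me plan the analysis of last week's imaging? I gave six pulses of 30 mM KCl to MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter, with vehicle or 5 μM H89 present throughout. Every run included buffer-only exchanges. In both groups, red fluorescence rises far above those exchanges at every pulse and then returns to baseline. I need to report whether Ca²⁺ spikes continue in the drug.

Traces like yours arise when KCl depolarizes the membrane, voltage-gated channels admit Ca²⁺, and RCaMP brightens until that Ca²⁺ is cleared. Interpretation gets difficult when a drug leaves RCaMP flat or marginal, because its modest affinity can conceal small spikes. That calls for high-affinity YC-Nano50 alongside RCaMP in sister dishes lacking the CFP/YFP reporter. Your RCaMP resolves every pulse in both groups, so the recordings you have will answer the question.

1. Outline each cell and subtract background from its red intensity.
2. Divide by the mean before the first pulse to obtain F/F₀.
3. Count reversible, pulse-locked rises that exceed the buffer-only responses, applying one criterion to both groups.
4. Calculate the fraction of pulses answered by each cell, then summarize by dish.
5. Plot example traces with the calcineurin ratio and pulse times.

You can report that KCl-evoked spikes persist in 5 μM H89 under this stimulus. Whether they are the same size is a separate question, so avoid calling them unaffected on the strength of counts.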